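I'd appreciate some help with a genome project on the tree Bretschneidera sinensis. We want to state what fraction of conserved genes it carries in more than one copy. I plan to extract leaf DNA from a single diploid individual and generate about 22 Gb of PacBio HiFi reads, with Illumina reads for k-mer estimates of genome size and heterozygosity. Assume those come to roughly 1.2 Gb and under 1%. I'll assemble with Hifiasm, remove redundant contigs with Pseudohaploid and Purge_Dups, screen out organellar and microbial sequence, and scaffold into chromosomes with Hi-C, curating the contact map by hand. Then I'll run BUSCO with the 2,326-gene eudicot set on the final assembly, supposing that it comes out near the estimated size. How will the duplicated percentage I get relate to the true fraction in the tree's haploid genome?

Reading BUSCO duplication as real copy number relies on an assembly that represents each locus once, with alleles collapsed and paralogues kept apart. That is easiest in inbred material, so the question is whether a wild tree departs from it enough to matter.

The first risk is that heterozygous regions survive as two contigs and make single-copy genes look duplicated. Adding ten percentage points that way would take roughly 120 Mb of retained haplotype, assuming ordinary gene density. Your tree is diploid with under 1% heterozygosity, which Hifiasm handles well, and about 18-fold HiFi coverage is modest but adequate. You then purge twice and curate with Hi-C, where leftover haplotigs tend to stand out or remain unplaced. Together with an assembly near the k-mer estimate, this makes a large inflation unlikely.

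The opposite risk is that purging removes real duplicates, since plants often carry copies from whole-genome duplications. Those copies would need to resemble alleles over long stretches. Ancient duplicates have diverged much further, particularly between genes, and have full read depth, whereas separated alleles have half. Some very recent tandem copies could be lost, but extensive overpurging would leave the assembly short.

Your duplicated percentage should therefore be a good estimate of the true fraction for these genes, probably within a few percentage points as a rough judgement. If it is high, read that as real gene duplication, with synteny needed to attribute it to a whole-genome event. Normal read depth over the duplicated genes would be a simple confirmation. Report it as the percentage of the 2,326 eudicot BUSCO genes that are complete and duplicated, alongside the fragmented and missing fractions. Those genes were chosen for usually being single-copy, so the figure applies to that conserved set and should not be extended to all the tree's genes.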